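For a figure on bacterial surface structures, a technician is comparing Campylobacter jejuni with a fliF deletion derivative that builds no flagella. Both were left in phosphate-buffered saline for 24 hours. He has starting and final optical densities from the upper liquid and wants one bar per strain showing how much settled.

The customary saline assay has one relevant weakness: partly flagellated populations can settle normally, which is when Mueller-Hinton broth with 0.002% Tween-20 is worth trying. This derivative builds no flagella, so saline is adequate.

Optical density tracks cells still in suspension. The starting value therefore represents all the cells, the final value represents those left behind, and the difference represents those that sank. Expressing that difference as a share of the total gives 100 × (starting OD − final OD) / starting OD. He can plot this directly from his existing measurements.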